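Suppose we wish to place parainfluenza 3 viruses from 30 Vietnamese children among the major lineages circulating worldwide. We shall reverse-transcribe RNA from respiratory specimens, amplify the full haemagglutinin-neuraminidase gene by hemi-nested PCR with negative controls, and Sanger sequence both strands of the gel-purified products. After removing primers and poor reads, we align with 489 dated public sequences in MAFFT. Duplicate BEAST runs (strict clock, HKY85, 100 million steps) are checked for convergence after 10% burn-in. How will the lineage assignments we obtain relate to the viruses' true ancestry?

The assignments depend on whether the haemagglutinin-neuraminidase gene carries enough signal and shares its history with the rest of the genome. At roughly 1,700 coding bases, with major lineages differing by several percent, it offers dozens of informative sites, and 489 references should give ample context.

Recombination could make one gene misrepresent the genome. However, parainfluenza 3 has an unsegmented, negative-sense genome, so it cannot reassort, and homologous recombination is rare. Exchange between lineages would have to be common to mislead you across 30 children.

Hemi-nested PCR could introduce errors, but sequencing the product directly reads the consensus of many molecules. An occasional wrong base cannot outweigh the differences between lineages, and working straight from specimens avoids changes acquired in culture.

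The strict clock and HKY85 are also simplifications. Rate variation could shift node dates and rearrange weakly supported branches, but these sequences are close enough that saturation is slight. It would take extreme misspecification to move a virus between well-separated lineages.

Your assignments should therefore match the viruses' true ancestry at the level of major lineages. With converged runs, you can trust placements that fall inside established clades with strong posterior support. Fine branching among near-identical sequences will be less certain, and the nearest public sequence need not identify the country a virus came from, but neither limitation undermines the lineage calls.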